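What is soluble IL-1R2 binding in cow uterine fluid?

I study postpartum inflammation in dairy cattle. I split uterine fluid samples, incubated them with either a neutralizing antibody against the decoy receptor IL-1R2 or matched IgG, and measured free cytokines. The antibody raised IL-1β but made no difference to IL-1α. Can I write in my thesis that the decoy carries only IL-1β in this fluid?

Check that your antibody can remove bovine IL-1α already bound to IL-1R2 before you write that. "Neutralizing" on a datasheet often means that the antibody prevents one ligand from binding. It does not promise release of every ligand, even from a shared site.

Coat and block a plate using recombinant bovine receptor. Load the cytokines in separate wells, starting with 2 ng/ml for two hours at room temperature. Only then add antibody, isotype, or buffer for roughly six hours, maintaining the cytokine concentration and spanning your sample's antibody dose. Wash and develop with biotinylated anti-cytokine antibody and streptavidin-HRP. You need a clear, unsaturated control signal, so adjust loading if necessary. After blank subtraction, 1 − (antibody signal / isotype signal) estimates the fraction removed.

Verify too that your ELISAs tolerate the antibody and lose signal with excess receptor.

Good removal would point to little bound IL-1α or rapid loss after release. Poor removal leaves the question open, so assay the complexes themselves. Evidence for selective release is narrow, and only testing will show whether your reagents behave this way.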